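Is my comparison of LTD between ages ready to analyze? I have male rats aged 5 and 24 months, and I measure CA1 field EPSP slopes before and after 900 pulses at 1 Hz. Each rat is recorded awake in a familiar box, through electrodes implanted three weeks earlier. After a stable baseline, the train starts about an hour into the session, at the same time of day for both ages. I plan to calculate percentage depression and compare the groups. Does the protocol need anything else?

Best answer: Your plan is fine, so go ahead with the ordinary comparison.

An early train would concern me in acute hippocampal slices. There, LTD at 1 Hz can take hours after dissection to become fully expressible, and old tissue lags behind adult tissue. Even equally rested groups can show a gap that later closes, so slice workers comparing capacity should stimulate at about 5–7 hours and check that both ages have plateaued.

Your rats are awake, with electrodes placed weeks ago. Nothing has been sliced, so there is no recovery from dissection to wait for. Keeping them in the box for five hours would not correct anything.

For each rat, calculate 100 × (1 − post-train slope / baseline slope), using one prespecified interval, such as 30–40 minutes after the train. Compare the ages with Welch's t-test, taking the rat as the unit, and give the difference with its confidence interval. Make your usual checks that behavioral state was similar during the measurements. Any gap can then be reported as an age difference under this protocol.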